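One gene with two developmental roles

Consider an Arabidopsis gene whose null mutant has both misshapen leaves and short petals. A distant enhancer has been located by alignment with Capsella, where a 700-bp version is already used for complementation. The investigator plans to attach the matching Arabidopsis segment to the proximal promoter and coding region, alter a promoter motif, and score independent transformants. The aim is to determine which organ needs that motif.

The enhancer length should be settled before any motif is altered. A segment cut close to its conserved core may restore both organs while providing barely enough activity. A promoter mutation can then cause both to fail, even though one would develop normally with more native flanking DNA. Success in a related species does not exclude this possibility.

Prepare intact constructs with the short segment and with several kilobases spanning it. Introduce each into the null background, and record the fraction of independent transformants with normal leaves and, separately, the fraction with normal petals. Choose the fragment that most nearly matches wild type on both measures, and introduce the mutation there. Should both organs still fail, extend the enhancer and test again. Recovery of either organ shows that its apparent requirement depended on the construct.

The effect is known from Lotus NIN in hairy roots, where about 5 kb serves better than 1 kb. Those sizes need not transfer to other genes, and a claim of absolute necessity requires mutating the motif in its chromosomal position.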